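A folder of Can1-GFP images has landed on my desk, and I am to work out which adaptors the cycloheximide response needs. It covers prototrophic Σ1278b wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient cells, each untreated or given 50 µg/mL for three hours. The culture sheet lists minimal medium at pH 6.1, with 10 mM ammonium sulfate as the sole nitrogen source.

Can I take the mutant comparison at face value? I would doubt it for proline-grown cells, where cycloheximide appears to bypass both Art1 and Bul1/2, or if Can1 substrates were present to recruit Art1. These cultures had ammonium alone, so neither concern applies.

I will score them normally, dividing each cell's mean membrane fluorescence by its mean internal fluorescence and comparing treated with untreated samples. Any deletion that prevents the wild-type drop identifies an adaptor requirement in this medium. I expect that to be Bul1/2, and nothing needs regrowing.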